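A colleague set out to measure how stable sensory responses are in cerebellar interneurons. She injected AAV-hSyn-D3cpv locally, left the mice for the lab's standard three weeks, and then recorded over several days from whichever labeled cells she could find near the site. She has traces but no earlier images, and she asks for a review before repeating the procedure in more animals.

Traces collected this late probably come from whichever cells outlasted their neighbors. Nearby interneurons are bright by days 3–4, yet may degenerate from about day 6, or day 12 with mannitol pretreatment. She should give 15% mannitol intraperitoneally (30 mL/kg) 15 minutes before injecting, fix day 10 as her endpoint, and start no later than 10 − (sessions − 1) × spacing in days. Familiarization belongs before surgery, followed by three days of recovery. As the timing is uncertain, she should track pilot cells from day 3 and end recordings two to three days before structural damage appears.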